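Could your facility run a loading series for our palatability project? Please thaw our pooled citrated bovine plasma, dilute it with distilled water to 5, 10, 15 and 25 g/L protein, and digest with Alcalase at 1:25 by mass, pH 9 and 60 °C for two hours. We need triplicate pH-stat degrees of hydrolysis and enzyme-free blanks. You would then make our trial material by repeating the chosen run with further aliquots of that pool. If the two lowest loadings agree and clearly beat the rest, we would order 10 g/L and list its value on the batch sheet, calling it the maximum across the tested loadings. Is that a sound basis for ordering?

At a fixed enzyme-to-protein ratio, dilute digests commonly reach a higher degree of hydrolysis, so a plateau at 5 and 10 g/L followed by a decline would be unsurprising. The order would be unsound if that ranking were a measurement artefact, or if the chosen run could not be reproduced.

An artefact could arise because solutions at pH 9 absorb carbon dioxide, consuming base and inflating the apparent hydrolysis most where protein is scarce. The enzyme-free blanks account for that background, and a large residual error should separate 5 from 10 g/L instead of leaving them in agreement. Citrate buffers very little at this pH. Newly released amino groups are also almost fully deprotonated at pH 9 and 60 °C, so converting base consumption into cleaved bonds is comparatively reliable.

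Plasma does bring complications. It contains protease inhibitors, its proteins can aggregate on heating, and dilution with water lowers salt and citrate along with protein. Any of these could shape the curve, so the series would not establish why lower loadings do better. However, they are real features of the process being ordered, and the batch sheet makes no claim about mechanism.

Reproduction would be doubtful with a different plasma lot, another diluent or a substantially changed scale. Here the trial material comes from repeating the same run with aliquots of the same pool, so those influences should carry over. An even higher value below 5 g/L would not contradict a statement confined to the tested loadings, and palatability itself remains for the trial to determine.

This is very likely a sound basis for ordering, and the series can proceed as written. Given the stated result, choose 10 g/L, which supplies more material per volume, and list its degree of hydrolysis as the maximum across the tested loadings, shared with 5 g/L.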